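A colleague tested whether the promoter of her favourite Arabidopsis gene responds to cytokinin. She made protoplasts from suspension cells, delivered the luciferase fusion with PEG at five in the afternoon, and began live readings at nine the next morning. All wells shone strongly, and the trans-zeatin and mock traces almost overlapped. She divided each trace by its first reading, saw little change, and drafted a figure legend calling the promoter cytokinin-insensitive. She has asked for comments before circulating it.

The legend may be calling an inducible promoter insensitive. Her plasmid had sixteen hours to produce luciferase before any hormone arrived, and a rest that long can conceal most of a real response. The likely reason is that fresh enzyme adds little to a large existing pool. Dividing by the first reading only rescales the traces and leaves that pool's share unchanged.

She should repeat the experiment within one day:

1. Complete transfection and washing in the morning, then rest the protoplasts at around 25°C.
2. After six hours, share each batch between mock and hormone wells, using four or more of each, and add D-luciferin to 200 µM.
3. Measure straight away and every 5 minutes for an hour, making sure the two groups track together.
4. At the seventh hour, add trans-zeatin to 1 µM or the matching solvent. Restart at once and follow for up to ten hours. A quick response should crest within about one to two hours.
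5. Take the area under each trace from treatment onward. Give AUC(treated)/AUC(mock) as fold induction and AUC(treated) − AUC(mock) as hormone-specific activity.

Because this promoter is untested, she should set rests of about 4, 6 and 8 hours beside the overnight one. Support for six hours is limited to one suspension line, and weak responders may do better at eight. The best rest gives the clearest gap relative to well-to-well variation, even if its counts are lower.

Two controls would help her interpret another flat result. An endogenous cytokinin target should rise severalfold by qPCR in responsive cells, even after a night's rest, which separates a reporter problem from a cell problem. Co-expressing a type-B response regulator supplies a positive control, though it can lift the background. Empty vector should keep total DNA equal, because extra plasmid reduces reporter output. The legend should wait for these results.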